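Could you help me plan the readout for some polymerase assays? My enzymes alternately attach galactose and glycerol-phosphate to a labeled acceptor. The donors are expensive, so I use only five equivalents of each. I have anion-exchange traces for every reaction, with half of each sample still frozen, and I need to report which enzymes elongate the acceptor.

Score the frozen samples on a gel. Your donor supply keeps chains short, where galactose's earlier shift can cancel glycerol-phosphate's later one, so five repeats may barely move the peak.

Add an equal volume of 2 M sucrose and run 25% polyacrylamide, first checking that known short products separate from the acceptor. Image any label fluorescence, then stain with Alcian blue and silver. Count an acceptor-dependent ladder or smear as elongation if it differs from the unreacted acceptor and single-donor controls. Keep anion exchange for single transfers or long polymers.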